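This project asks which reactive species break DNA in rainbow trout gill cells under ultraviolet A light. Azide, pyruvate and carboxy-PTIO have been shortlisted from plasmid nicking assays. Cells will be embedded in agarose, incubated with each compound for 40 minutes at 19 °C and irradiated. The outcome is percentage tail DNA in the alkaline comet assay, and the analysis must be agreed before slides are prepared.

**Eligibility.** A compound enters the analysis only after it and its solvent pass a screen on unirradiated gill cells under identical conditions, beside buffer and a positive control. Comparing irradiated groups alone would let a compound's own damage conceal protection. Carboxy-PTIO, for instance, can spare plasmid yet leave lymphocytes near 60% comet damage with or without cold plasma. That evidence is narrow, and findings differ between laboratories, cells and assays, so our screen will decide.

**Failed screens.** Damage exceeding buffer beyond replicate scatter will trigger a lower dose or shorter incubation, followed by a plasmid retest. Compounds with no harmless, effective condition will be replaced.

**Estimation.** At least three independent runs will cover zero and several exposures below saturation. We will inspect raw curves first. Where baselines are low and similar, protection will be 1 − (S − S₀)/(V − V₀), with S and V denoting irradiated scavenger and vehicle scores, and S₀ and V₀ their dark values. High, flat curves will be reported as reagent damage, leaving the target's role undetermined, because the formula would misread them as complete protection.

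**Attribution.** Naming a species will require an unrelated scavenger or direct measurement.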